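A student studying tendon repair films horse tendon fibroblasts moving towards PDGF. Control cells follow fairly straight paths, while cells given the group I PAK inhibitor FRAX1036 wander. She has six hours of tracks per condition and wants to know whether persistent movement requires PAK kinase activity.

**1. Most people would next try another inhibitor or kinase-dead PAK. Would agreement settle it?**

No. In fibroblasts, inactive PAK appears to accumulate as a scaffold and drive excess PI3K signalling, which may drown out the gradient. These tools can all share that on-target gain of function.

**2. What should she check first?**

She should compare drug with vehicle for phospho-AKT/total AKT, spreading and cortactin rings, scoring at least 100 cells per replicate. Findings vary between labs, and phospho-AKT falls in some cancer lines. A fall would not exclude local signalling, so she should continue either way.

**3. Which experiment matters most?**

She should run vehicle, FRAX1036, 10 µM LY294002 and both, each with and without PDGF gradients, dosing an hour beforehand. Persistence is displacement divided by path length over equal durations, and the response is its increase with the gradient. That response must survive LY294002 alone, and co-treatment must suppress excess signalling while PAK stays inhibited. Rescue then shows that catalysis is dispensable under PI3K inhibition. A remaining deficit against LY294002 alone supports a requirement without proving it.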